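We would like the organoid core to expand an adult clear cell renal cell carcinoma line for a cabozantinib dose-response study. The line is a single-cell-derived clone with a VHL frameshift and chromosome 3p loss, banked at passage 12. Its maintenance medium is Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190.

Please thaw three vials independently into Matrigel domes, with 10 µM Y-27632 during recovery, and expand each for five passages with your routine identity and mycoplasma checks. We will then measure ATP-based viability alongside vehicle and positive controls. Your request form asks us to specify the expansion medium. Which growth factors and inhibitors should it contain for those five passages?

A single-cell-derived clone with a VHL frameshift and 3p loss should contain no normal kidney epithelium. That removes my main reason for stripping down a rich medium, since there are no normal organoids for R-spondin1, noggin and EGF to favor over the tumor. Drift is still possible, but I expect little over five passages in familiar conditions, and three independent thaws should help expose a culture that goes astray.

I hesitate longer over the small molecules. SB202190 can disturb lysosomes and autophagy as well as inhibit p38, and nicotinamide at 10 mM can affect both kinases and NAD metabolism. Blocking TGF-beta signaling with A83-01 might lower AXL, one of cabozantinib's targets. These could all shape the line's sensitivity, but they are already part of the model you banked, and withdrawing them would risk five passages of selection for something different. N-acetylcysteine can encourage HIF degradation, but that route needs working VHL, which this clone should lack. Y-27632 alters survival and the cytoskeleton, yet it will be gone several passages before dosing.

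EGF and FGF10 could also sustain ERK and AKT through receptors that cabozantinib largely spares, and the recipe supplies no HGF to stimulate MET. That could flatten the response, but it matters chiefly while the drug is present. It bears on how you read the eventual curve and gives me no good reason to change how the cells are grown beforehand.

I am confident that the established maintenance medium is the right request. On the form, specify Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190 for all five passages, with 10 µM Y-27632 during recovery only.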